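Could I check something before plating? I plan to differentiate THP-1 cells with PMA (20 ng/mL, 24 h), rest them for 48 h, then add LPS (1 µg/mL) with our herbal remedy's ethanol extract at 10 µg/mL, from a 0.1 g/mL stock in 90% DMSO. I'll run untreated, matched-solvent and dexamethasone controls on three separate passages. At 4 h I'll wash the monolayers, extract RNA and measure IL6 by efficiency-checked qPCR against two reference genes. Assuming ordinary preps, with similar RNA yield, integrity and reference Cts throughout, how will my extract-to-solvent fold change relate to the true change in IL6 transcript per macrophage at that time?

Your fold change should track the true change in IL6 transcript per adherent macrophage at 4 h, within ordinary qPCR and passage-to-passage variation.

The thing I'd think through is the denominator. You're measuring IL6 relative to two reference transcripts, so reading that as "per cell" requires their abundance per cell to stay about the same. Could the extract be killing cells or suppressing transcription broadly enough to upset that? Substantial cell loss or RNA depletion should show up as lower yield, poorer integrity or later reference Cts, and you're assuming none of those. Four hours is also short for the large, stable ribosomal RNA pool to change much, and washing removes detached cells. So I see no reason for the normalisation to mislead you.

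As for the solvent, going from 100 mg/mL to 10 µg/mL is a 10,000-fold dilution, leaving 0.009% DMSO. That's negligible, and it's matched in your comparator anyway. Both arms also share the same PMA treatment, rest and LPS dose, and IL6 should be well induced and easy to quantify by 4 h.

I'd go ahead and plate. Calculate the efficiency-corrected ratio against the geometric mean of the references within each passage, then summarise the three ratios on a log scale, with dexamethasone confirming that you can detect suppression. A ratio of 0.5 will mean roughly half as much IL6 transcript in the average macrophage.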